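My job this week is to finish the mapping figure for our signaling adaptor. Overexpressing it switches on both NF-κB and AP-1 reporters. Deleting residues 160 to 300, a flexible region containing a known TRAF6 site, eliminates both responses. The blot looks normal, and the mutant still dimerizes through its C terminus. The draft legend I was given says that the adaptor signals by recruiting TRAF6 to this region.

For now, that legend can say only that the mutant is inactive. Losing 141 residues could disable a signaling element just outside the cut. Dimerization at the far end cannot exclude this, and neither can repeating the transfection.

What would locate it? I will tile roughly residues 120 to 340 with adjoining 20-residue deletions and make tagged truncations from both ends of the same isoform. Retained activity is (mutant − empty vector)/(wild type − empty vector), calculated within each replicate experiment. An inactive tile inside the original cut supports the draft's region. If only a flanking tile fails, and a fragment containing that flank signals without 160 to 300, the assignment moves. If no tile fails, I will use fragments to explore redundancy, spacing and folding.

Next I must fill each disabling gap with scrambled or unrelated residues of the same length. Recovery would suggest spacing, while continued failure would implicate sequence. NF-κB and AP-1 each get their own verdict.

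TRAF6 comes last. I will disrupt several of its contacts individually and confirm lost binding in our cells. Continued signaling would argue against it without identifying the real partner.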